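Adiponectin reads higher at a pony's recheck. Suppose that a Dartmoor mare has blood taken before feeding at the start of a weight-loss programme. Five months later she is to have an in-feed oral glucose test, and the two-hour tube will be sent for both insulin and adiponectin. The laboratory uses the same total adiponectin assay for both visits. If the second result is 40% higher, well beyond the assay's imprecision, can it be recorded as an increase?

Yes. The thing to check in a comparison like this is which form of adiponectin the laboratory measures.

Mixed sampling times cause trouble with the high molecular weight (HMW) form. Across horses and ponies, its median concentration is roughly 20–50% higher two hours after the test meal is offered. A resting sample followed by a two-hour sample can then imitate a benefit, so HMW adiponectin and any HMW-to-total ratio need blood drawn before the meal.

This mare's results are both for total adiponectin, which shows no detectable change over those two hours. The insulin tube is a reasonable source for it, and the test meal would not be expected to produce a 40% difference. There is no reason to bring her back for a resting draw or to adjust the number.

Make the usual checks of sample identity and laboratory quality controls, and read the insulin result against the limits for the test. Then record the increase in total adiponectin alongside her weight and body condition.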